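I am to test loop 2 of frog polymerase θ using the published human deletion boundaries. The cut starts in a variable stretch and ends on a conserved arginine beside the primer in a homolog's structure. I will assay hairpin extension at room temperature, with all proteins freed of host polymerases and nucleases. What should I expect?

Contaminating activity is the usual fear, but the purification deals with that.

What bothers me is that one edit may damage something besides its target, whose importance then gets inflated. Stripping lysines from GFP to prevent its degradation in yeast also leaves less protein, possibly through misfolding.

My unintended casualty would be a primer contact. I suspect extension will fall sharply, tempting me to call the loop essential. In the fish enzyme, the equivalent deletion cripples hairpin extension through loss of that boundary arginine, and restoring it alone rescues activity. Frog may differ.

I'll therefore add an interior deletion, an arginine add-back, and an arginine-to-alanine change in intact protein, each titrated a thousandfold. If the hinge is responsible, the first two should work and the third should falter.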